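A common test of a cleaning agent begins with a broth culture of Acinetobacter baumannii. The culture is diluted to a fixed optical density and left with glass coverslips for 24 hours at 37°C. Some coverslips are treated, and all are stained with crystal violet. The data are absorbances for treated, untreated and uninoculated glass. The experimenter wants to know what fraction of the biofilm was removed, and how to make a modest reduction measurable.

Start with how the readings arise. Call the treated reading T, the untreated reading U and the blank B. The fraction removed is 1 − (T − B)/(U − B). Any fixed error in staining or reading is divided by U − B, so a thin untreated film makes the answer uncertain.

That film depends on both the number of cells added and their physiological state. Matching optical density roughly controls the number, but the state is inherited from the starter. Cells from an unshaken starter build much more biofilm on glass by 24 hours than cells from a shaken one. Quorum-sensing signals, which accumulate in static culture, probably prepare them to attach, though this has not been tested directly. It follows that the starter should be grown without shaking.

1. Put a fresh colony into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl).
2. Leave it still at 37°C for about 24 hours. Fix and report the vessel, volume, age and lack of agitation.
3. Mix at harvest, read OD600 and promptly dilute to 0.05 in fresh medium. Since dilution conserves cells, starter volume = 0.05 × final volume/measured OD. Insert no shaken subculture, which could reset their state.
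4. Stand 18 mm coverslips upright in a 12-well plate, with 3 mL per well, for 24 hours at 37°C.
5. Treat, dry, stain for 20 minutes with 0.04% crystal violet, wash, extract with 33% acetic acid and read at 600 nm.

The size of the gain cannot be derived and is not well established. For each strain, first run at least three independent static and shaken starters, matched for age and inoculum OD. Divide static U − B by shaken U − B, and check that scatter is small beside the reduction you seek. Then compare treatments within one starter condition, remembering that the stain measures biomass and does not show survival.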